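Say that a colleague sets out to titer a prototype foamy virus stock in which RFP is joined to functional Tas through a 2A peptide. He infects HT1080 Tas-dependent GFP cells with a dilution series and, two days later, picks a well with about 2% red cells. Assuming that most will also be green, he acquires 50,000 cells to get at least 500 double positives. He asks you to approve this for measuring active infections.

His assumption is sound. The case that calls for much larger samples is a virus whose RFP comes from its own RSV promoter, since about 90% of those red cells remain GFP-negative on day two. His RFP is made together with working Tas, so it picks out cells that have the indicator's activator, and most of them will be green.

At 2% red, his 50,000 cells contain about 1,000 red events. A green majority meets his goal of 500, and the red count has a relative sampling error of about 1/sqrt(1,000), or 3%. Infection is also sparse enough that few cells will have received more than one infectious particle.

To finish, he multiplies the red fraction by the number of cells present at infection and divides by the volume of undiluted stock added. He can list the green share from the same file beside it. Approve the acquisition as it stands, and have him report the result as active infectious units per mL.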